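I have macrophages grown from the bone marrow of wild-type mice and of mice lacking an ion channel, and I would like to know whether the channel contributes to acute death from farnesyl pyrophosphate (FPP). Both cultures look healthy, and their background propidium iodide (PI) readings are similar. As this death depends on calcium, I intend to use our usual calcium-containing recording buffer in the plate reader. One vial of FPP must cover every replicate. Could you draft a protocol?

Let the macrophages sit with FPP in calcium-free saline for 10 minutes before you supply calcium at 2 mM. In your recording buffer, FPP can precipitate, probably reducing what the cells receive. A calcium-free stock will not prevent this, because it happens in the well. In P815 cells, saline with late calcium lowers the dose needed from several tens of µg/mL to around ten.

1. Plate 100,000 cells per well and let them attach. Wash twice with calcium-free PBS, checking that they stay in place.
2. Cover them with 80 µL of 0.9% NaCl containing about 2.5 µg/mL PI. Keep potassium low, since high concentrations delay or block death.
3. Allow any inhibitors 20–30 minutes, then record a baseline near 531 nm excitation and 632 nm emission.
4. Mix in 20 µL of 5× FPP in saline. Try final doses of 6, 9, 12, 18 and 30 µg/mL, going higher if your macrophages need it. Small steps matter because the response can be steep.
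5. Wait 10 minutes, timed identically for both genotypes. Fluorescence should remain flat.
6. Add 2 µL of 100 mM CaCl₂ and mix. Magnesium will not substitute.
7. Read at once and about every 30 seconds for an hour. Divide each trace by its own baseline.

Include wells with only FPP and wells with only calcium, neither of which should take up PI. Use 100 µM triphenylphosphine oxide as a protective control, check that protective inhibitors are not just chelating calcium, and look for precipitate under the microscope. Compare genotypes at the lowest dose that reliably kills wild-type cells.

Other buffer differences could account for some of the saving, so include a saline series with calcium added first in your pilot. If you later want to estimate potency in tissue, keep calcium present throughout, as it is in the animal.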